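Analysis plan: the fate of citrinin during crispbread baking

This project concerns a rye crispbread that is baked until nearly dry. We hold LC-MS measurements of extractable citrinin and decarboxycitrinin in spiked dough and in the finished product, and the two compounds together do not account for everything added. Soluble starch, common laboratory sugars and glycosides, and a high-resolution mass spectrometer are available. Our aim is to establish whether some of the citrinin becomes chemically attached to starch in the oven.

We will use starch itself, because the customary substitute, methyl glucoside, can destroy citrinin without revealing conjugates. Triplicate dried mixtures of 100 mg starch and 200 µg citrinin, alongside each ingredient alone, will be heated at 140 °C for 60 minutes. Each will be digested in 2 mL water with 100 µL heat-stable α-amylase at 95 °C for 30 minutes. Since the intact ester is barely detectable, positive-ion LC-MS will target citrinin + sugar − H₂O − CO₂, at m/z 369.1544, 531.2072 and, less certainly, 693.2600. Matches within 5 ppm that the controls cannot explain will count as provisional conjugates.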